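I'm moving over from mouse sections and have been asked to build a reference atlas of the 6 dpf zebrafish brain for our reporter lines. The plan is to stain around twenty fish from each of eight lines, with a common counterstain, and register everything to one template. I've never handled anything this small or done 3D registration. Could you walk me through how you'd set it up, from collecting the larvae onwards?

I'd use total ERK (tERK) as the counterstain and register with ANTs to the existing Z-Brain template, which gives you anatomical annotations too. Take five fish from one line through everything before scaling up.

Raise larvae at 28.5°C, about 50 per dish, and sort for expression. Use nacre (mitfa) mutants if possible, or 0.003% PTU from 24 hours, although PTU can affect development. At 6 dpf, under your animal approval, anaesthetise and fix overnight at 4°C in 4% PFA with 0.25% Triton. Collect thirty per line to cover losses. Move them with a wide-bore pipette and leave the heads intact, since dissection distorts the brain.

Wash in PBS with 0.25% Triton (PBT), heat for 15 minutes at 70°C in 150 mM Tris-HCl, pH 9, then permeabilise in 0.05% trypsin-EDTA for 45 minutes on ice. Wash and block in PBT with 2% goat serum, 1% BSA and 1% DMSO. Incubate with mouse anti-tERK and an antibody against your reporter, as heating weakens native fluorescence. Start both at 1:500 for three days at 4°C, then give secondaries two days, washing for several hours after each.

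Mount dorsal side up and level in 1.5% low-melting agarose. Image the whole brain with a 20x water-dipping objective at roughly 0.8 × 0.8 × 2 µm, usually as two stitched tiles, avoiding saturation. Allow 20 to 30 minutes per fish.

Export each channel as NRRD from Fiji, checking voxel size and orientation, which cause many failed registrations. Register tERK using rigid, affine and then SyN steps, and apply those transforms to the reporter. Inspect every overlay at the commissures and tectal neuropil, discard poor fits, then normalise intensities and average each line.

If your fish fit Z-Brain poorly, build your own template in ANTs from your best 10 to 20 stacks. If all the reporters are bright, live imaging against a pan-neuronal transgene avoids fixation distortion, but requires extra crosses.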